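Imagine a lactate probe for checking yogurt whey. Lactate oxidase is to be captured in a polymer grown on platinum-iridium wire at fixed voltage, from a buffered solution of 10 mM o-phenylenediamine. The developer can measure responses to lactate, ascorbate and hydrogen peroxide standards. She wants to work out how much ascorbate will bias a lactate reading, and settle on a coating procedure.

Ordinarily one approves the coating once it stops nearly all ascorbate, but that leaves out the size of the wanted signal.

In the linear range, the background-corrected current is I = sL + aC, where L and C are lactate and ascorbate concentrations, and s and a are their slopes. Dividing by s to read lactate gives

apparent lactate = L + (a/s)C.

The bias thus depends on a/s, whereas blocking describes only a. With glucose oxidase on such wire, lowering monomer from 300 to 10 mM cuts s about 50-fold while blocking stays above 99%. Whether lactate oxidase behaves likewise is not established, and even the glucose results differ between labs, so the developer needs her own comparison.

She should prepare several probes at 300 mM and several at 10 mM, holding everything else constant. For each, she fits the lactate slope and divides the ascorbate current by the lactate current, both at 1 mM. That ratio estimates a/s if both responses are linear there. She should switch to 300 mM if it clearly raises the slope and lowers the ratio, and otherwise stay at 10 mM.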